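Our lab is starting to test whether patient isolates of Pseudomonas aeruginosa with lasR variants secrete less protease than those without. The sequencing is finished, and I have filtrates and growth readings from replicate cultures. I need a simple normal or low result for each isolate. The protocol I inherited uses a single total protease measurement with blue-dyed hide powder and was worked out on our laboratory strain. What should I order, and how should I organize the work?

Order skim milk agar, 6 mm paper disks and Elastin-Congo Red. Your inherited assay can give a normal result for a deficient patient isolate, however well it behaves with the laboratory strain. Milk casein responds to several LasR-regulated enzymes, while elastin mainly reports LasB, so use the two together.

First equalize the filtrates for harvest OD600 with medium. Give each milk agar disk 30 µL, incubate at 37°C for 16 hours and subtract the disk width from the cleared diameter. In parallel, add 100 µL to 10 mg of the elastin substrate in 900 µL of 100 mM Tris containing 1 mM CaCl₂ (pH 7.5). Shake for 6–18 hours at 37°C, pellet the solids and read A495 against a medium blank.

Calibrate with diluted wild-type filtrate, and include heated filtrate and known parent and mutant pairs, ideally clinical ones. With the isolates coded, draw each boundary between the proficient and deficient controls. Score normal or low when the assays agree, and repeat the rest. A strong hide reading should never reverse two low results.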